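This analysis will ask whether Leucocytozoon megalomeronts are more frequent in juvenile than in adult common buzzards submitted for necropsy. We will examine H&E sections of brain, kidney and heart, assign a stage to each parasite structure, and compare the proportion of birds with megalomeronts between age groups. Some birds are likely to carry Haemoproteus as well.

A thick wall alone will not qualify a structure. In a very small number of tawny owls with lSTAL5, vessel walls around apparent meronts mimic megalomeront capsules. Whether buzzards show this is unknown, so we will check each structure lacking a central body.

In coinfections, separate sections will receive genus-specific probes alongside positive controls, because Haemoproteus megalomeronts also lack a central body. For Leucocytozoon structures, we will stain an adjacent section for smooth muscle actin, requiring normal vessels to label. We will record a cellular lining, luminal erythrocytes and branches, and search further H&E levels for the enlarged host nucleus. Neither blood nor actin will decide alone, since ruptured megalomeronts can contain blood and we cannot assume that true ones are actin-negative.

Structures with actin-positive cells in or around the wall, vascular features and no central body will be listed as intravascular clusters consistent with meronts. Unresolved structures will be tabulated by age group as undetermined. A bird will count as megalomeront-positive when it shows a central body within one enlarged host cell.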